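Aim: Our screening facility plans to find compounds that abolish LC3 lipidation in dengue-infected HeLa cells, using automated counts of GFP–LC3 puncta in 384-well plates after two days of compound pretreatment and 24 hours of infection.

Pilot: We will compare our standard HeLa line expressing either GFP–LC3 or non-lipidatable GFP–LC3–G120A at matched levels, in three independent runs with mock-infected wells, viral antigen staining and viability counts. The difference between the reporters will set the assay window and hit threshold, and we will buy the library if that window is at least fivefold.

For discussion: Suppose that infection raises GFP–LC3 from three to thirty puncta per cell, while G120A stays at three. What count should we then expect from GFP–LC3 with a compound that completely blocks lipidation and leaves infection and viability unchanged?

Does a cell expressing G120A resemble a cell in which nothing can be lipidated? The mutation disables only the reporter, so the cell's own untagged LC3 is still lipidated, whereas our ideal compound would remove that pool too. LC3 can bind proteins without its lipid, and infection may create sites that recruit it this way. If lipidated LC3 occupies those sites preferentially, G120A could stay diffuse simply because it loses the competition. With the competitor gone, unlipidated GFP–LC3 might form puncta after all.

We therefore cannot assume a count of three. It could remain near thirty, and the pilot cannot supply the number, so our apparent tenfold window might miss a perfect inhibitor.

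Before buying, we should compare both reporters in parental and ATG5 knockout cells, confirming by immunoblot that the knockout lacks LC3-II. Each combination needs its own mock baseline, because p62 aggregates can also gather LC3 when autophagy stops. If infection still raises puncta with both reporters in the knockout, we need a direct readout of lipidation for this screen.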